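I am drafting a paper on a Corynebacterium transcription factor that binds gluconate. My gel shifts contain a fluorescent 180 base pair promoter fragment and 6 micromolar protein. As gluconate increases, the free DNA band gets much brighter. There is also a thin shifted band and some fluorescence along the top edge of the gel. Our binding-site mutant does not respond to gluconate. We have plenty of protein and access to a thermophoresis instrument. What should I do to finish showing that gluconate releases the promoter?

First find out where the extra free DNA comes from. The fluorescence at the top may be precipitated protein and DNA. If gluconate prevents that precipitation, the free band will brighten even with affinity unchanged. Your mutant shows that gluconate must bind, which both explanations predict.

1. Test specificity. Titrate protein against the promoter and an unrelated fragment of about 180 base pairs. If both vanish or lodge in the wells without discrete bands, suspect aggregation.

2. Account for all the probe. Load equal amounts and image the entire gel. Measure free DNA (F), discrete complex (C), wells (W) and smear (S). Divide each by the total in the DNA-only lane, since a lane's own total omits lost precipitate. Calculate the missing fraction as 1 − F − C − W − S.

3. Plot every fraction against gluconate. This is the most informative comparison on the gel. Release is plausible if C declines as F grows. If your thin band persists while well or missing signal declines, solubilization is more likely.

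4. Examine solubility. Prepare protein alone and protein with DNA, each with and without gluconate, and repeat with the mutant. Look for cloudiness and pellets. Compare signal in the liquid before and after centrifugation, because dilute aggregates can be invisible.

5. Measure affinity after spinning out precipitate. Run replicated, full thermophoresis titrations with no ligand, saturating gluconate and an analogue known not to bind. If spinning removes much material, your nominal concentrations are wrong, so lower the protein or adjust salt or detergent first.

6. Divide Kd with gluconate by Kd without it. Claim weakened binding only if the increase clearly exceeds replicate uncertainty and the analogue's effect.

How often aggregation explains such gels is not established, so let these checks decide. If binding is specific, wells prove clear, signal is conserved and lost complex explains the gain, your original readout stands. If affinity is unchanged, gluconate could still regulate through other sites or partner proteins in cells.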